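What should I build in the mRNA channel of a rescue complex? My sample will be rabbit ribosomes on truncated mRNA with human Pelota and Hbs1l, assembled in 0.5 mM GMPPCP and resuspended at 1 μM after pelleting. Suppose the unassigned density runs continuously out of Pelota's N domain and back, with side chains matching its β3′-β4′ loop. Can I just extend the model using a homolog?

Yes. Compact, unconnected density at the latch would deserve a trial fit of GMPPCP, since limited experience suggests that such preparations can show a nucleotide-like feature there despite dilution. Yours joins Pelota at both ends and has the right side chains, which a free nucleotide cannot explain. This loop is also known to enter the channel.

Use the homolog to guide the backbone, set the register from the bulky side chains, refine, and check the geometry. Build it as Pelota's β3′-β4′ loop.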